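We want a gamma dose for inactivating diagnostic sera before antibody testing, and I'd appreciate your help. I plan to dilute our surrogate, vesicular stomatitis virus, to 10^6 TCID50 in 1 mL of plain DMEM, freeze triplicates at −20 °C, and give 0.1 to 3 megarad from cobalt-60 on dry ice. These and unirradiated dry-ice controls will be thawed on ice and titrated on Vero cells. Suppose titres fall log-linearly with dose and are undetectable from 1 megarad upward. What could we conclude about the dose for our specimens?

My readout here is cytopathic effect from virus still able to infect Vero cells. A blank plate means only that the volume tested held no detectable infectivity. Starting from 10^6 TCID50, with a detection limit of roughly 10 per mL, I could claim about five logs of reduction, or roughly 0.2 megarad per log.

Could freezing without protein account for the loss? It may cost some titre and narrow the measurable range, but the unirradiated controls capture that, and it would not produce a dose-dependent decline.

The missing protein matters more during irradiation. Gamma rays damage virus both directly and through radicals formed in the surrounding water. Serum contains roughly 60 to 80 mg/mL of protein, along with other scavengers, whereas plain DMEM has no protein and only a few mg/mL of glucose and amino acids. Freezing restricts radical movement and narrows the difference, but I cannot assume it removes it. Even a 30% rise in the dose needed per log would turn five logs of killing into fewer than four, leaving over 100 TCID50 from this input. None of the planned controls would reveal that protection.

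I would conclude only that 1 megarad brings this VSV load below detection in frozen DMEM. Sera will probably need more, so I would not release specimens on that dose. I would repeat the curve in spiked, non-neutralising serum at the real volume, packaging and temperature, with dosimetry at the least exposed position. I would then set the dose for the highest expected load plus a margin covering the target virus's resistance, confirm it by large-volume culture and blind passage, and check that antibody results survive it.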